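A fixed acceptance rule, designed with typical positives in mind, throws away the real cases that look least like them. Antibody testing gives an example. Some HIV antibodies inhibit many strains reproducibly but never by half, so a 50% requirement makes them look much narrower than they are. The missing activity appears only when the rejected curves are examined, with controls to distinguish it from noise.

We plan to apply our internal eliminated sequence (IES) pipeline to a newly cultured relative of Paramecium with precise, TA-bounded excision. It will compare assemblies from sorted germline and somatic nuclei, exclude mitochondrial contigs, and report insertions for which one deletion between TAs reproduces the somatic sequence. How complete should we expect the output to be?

The one-deletion rule acts like the 50% mark, and closely spaced IESs like the partial inhibitors. In Paramecium, two IESs divided by one or a few retained bases align as one insertion, which generally fails the junction test. Expect most IESs to be found, but suspect that such pairs will be missing. Their frequency in this species is unknown. Recovering them takes a different model of the insertion, with the match kept exact, so do the following before finalizing the catalogue.

1. Save all rejected insertions.
2. Find somatic sites with excess read-alignment ends. Where no call exists, retrieve the reject or reassemble locally.
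3. Look for two nearby TAs at the junction, and for the same TAs and spacer inside the germline segment.
4. Record two IESs if both are TA-bounded, both reach the minimum size among confident calls, and removing both restores the somatic sequence exactly.
5. Guard against chance matches by requiring reads across the spacer and outer junctions.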